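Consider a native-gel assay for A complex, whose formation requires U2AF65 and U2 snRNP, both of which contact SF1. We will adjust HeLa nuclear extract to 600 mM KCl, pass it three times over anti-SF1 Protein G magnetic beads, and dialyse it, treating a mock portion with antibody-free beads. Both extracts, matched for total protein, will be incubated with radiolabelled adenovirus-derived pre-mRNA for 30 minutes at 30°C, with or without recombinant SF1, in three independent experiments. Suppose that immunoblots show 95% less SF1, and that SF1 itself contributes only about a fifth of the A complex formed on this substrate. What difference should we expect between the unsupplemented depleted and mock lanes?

My first thought is that immunodepletion works cleanly when the target is a free protein, because the beads otherwise take its partners too. SF1 doesn't naturally meet that condition, since it contacts U2AF65 and U2 snRNP. Removing much of either would reduce A complex far more than losing SF1 alone.

But the extract is at 600 mM KCl when it meets the beads. That should greatly weaken these reversible contacts, which depend partly on charge, while a good antibody keeps its grip. The SF1 contact with U2AF65 also has a hydrophobic component, so I wouldn't assume that no U2AF65 is lost. To change the answer, though, enough would have to leave to make it limiting. Both partners are abundant, only part of each pool is bound to SF1, and the salt reduces that part further. Substantial co-depletion seems unlikely.

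The method also relies on the extract recovering from the treatment. High salt can loosen SF3a and SF3b from U2 snRNP, but active particles can reassemble when the salt is dialysed away. Any lasting loss from salt, bead handling or dialysis is shared by the mock, and matching protein corrects for dilution. It could dim both lanes without much changing their ratio.

Could the remaining 5% of SF1 do the whole job? It would need to be in large functional excess or recycle very efficiently. That might narrow the gap, but I have no particular reason to expect full activity after a twentyfold reduction.

I therefore expect a clear A complex band in both lanes, with the depleted lane about 20% weaker. Removing 95% of a one-fifth contribution leaves roughly 81% of mock, a modest difference that will need quantifying. Recombinant SF1 should restore it towards the mock level, which would also confirm that the loss is due to SF1 itself.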